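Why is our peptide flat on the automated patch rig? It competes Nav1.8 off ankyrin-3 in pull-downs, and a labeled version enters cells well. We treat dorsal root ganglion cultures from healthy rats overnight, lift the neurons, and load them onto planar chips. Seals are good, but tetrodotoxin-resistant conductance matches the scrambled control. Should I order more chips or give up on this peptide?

**Best answer:** People usually add wells, but resting neurons barely respond to losing this interaction, however many you record. Ankyrin-3 probably protects the extra channels that reach the surface during sensitization.

Keep your 24-hour pretreatment, then give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Stagger batches, because the response may fade. Evidence is limited, so check on your chips that stimulated scramble exceeds unstimulated scramble in conductance. If it does, compare stimulated peptide with stimulated scramble. Otherwise, a flat result cannot rule out activity.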